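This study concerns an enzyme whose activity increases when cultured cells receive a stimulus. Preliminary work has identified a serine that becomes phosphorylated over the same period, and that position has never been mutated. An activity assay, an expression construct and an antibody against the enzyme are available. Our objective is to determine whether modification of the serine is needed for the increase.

We will construct both alanine and glutamine substitutions, because an inactivating replacement would falsely suggest dependence on phosphorylation. Limited evidence from PLD1 Ser-505, where glutamine preserves basal function and alanine reportedly does not, argues against choosing by structural similarity.

Before viewing stimulated samples, we will calculate retained basal activity at matched expression as (mutant − empty vector)/(wild type − empty vector). Only substitutions near one, judged against replicate variation, will enter the stimulus comparison. Should both fail, we will report that these mutants cannot isolate the role of phosphorylation.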